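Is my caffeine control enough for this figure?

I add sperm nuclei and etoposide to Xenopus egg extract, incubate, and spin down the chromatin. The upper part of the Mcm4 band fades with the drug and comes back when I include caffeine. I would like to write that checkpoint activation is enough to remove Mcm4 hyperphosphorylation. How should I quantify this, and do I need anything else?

The usual approach is to add everything together and credit whatever caffeine reverses to the checkpoint, but rescue only shows that the checkpoint is necessary. Your etoposide also traps topoisomerase II on decondensing sperm, keeping nuclei small and reducing chromatin-bound Cdc7 without any checkpoint involvement. There is normally enough Cdc7 to outrun the PP1 phosphatase that the checkpoint recruits, so your fading band probably needs both effects.

I would rerun it this way.

1. Most importantly, give the sperm about 30 minutes at 23 °C before adding etoposide or vehicle. Look for decondensed, formed nuclei, and tune the wait to your extract because replication starts soon after.
2. Run 0, 15 and 30 minute additions side by side, each with and without 5 mM caffeine. Harvest at 40, 60 and 90 minutes, counting from sperm addition.
3. Measure the nuclei and probe for topoisomerase II, Cdc7, Mcm4 and PP1. Expect late addition to preserve size, Cdc7 and the shift, with less trapped topoisomerase. Make sure separately that the checkpoint still fires.
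4. Draw equal upper and lower boxes over Mcm4 and calculate 100 × upper / (upper + lower).
5. If caffeine brings back the shift while Cdc7 stays down, report checkpoint-dependent loss of phosphorylation alongside checkpoint-independent loss of Cdc7.

You can reveal the checkpoint's contribution in properly assembled nuclei using 100 µM aphidicolin plus a partly inhibitory dose of the Cdc7 inhibitor PHA-767491, roughly 0.75 µM. To watch dephosphorylation itself, add 50 µM PHA-767491 at 60 minutes and sample for three minutes. Etoposide should accelerate the loss, and 1.2 µM inhibitor-2 tests whether PP1 is responsible.

Other labs have had mixed results, and poor assembly is only the inferred cause of the Cdc7 loss, so let your own timing comparison decide.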